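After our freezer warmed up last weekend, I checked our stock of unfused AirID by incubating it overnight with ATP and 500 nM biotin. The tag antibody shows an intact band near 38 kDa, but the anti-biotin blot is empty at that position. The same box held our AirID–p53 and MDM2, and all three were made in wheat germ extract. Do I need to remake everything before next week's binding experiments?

Unfused AirID gives no detectable self-biotinylation band even when it is fully active, unlike BioID or TurboID. Your blot therefore says nothing about freezer damage. Find out whether the stocks can label other proteins.

1. Combine the free enzyme with fresh biotin, ATP and an AviTag substrate that runs well clear of 38 kDa. Substrate labelling above a no-enzyme control means that catalysis survived.
2. Let AirID–p53 bind MDM2 for one hour at 26 °C, then label for three hours with 500 nM biotin and ATP present.
3. Alongside it, test free AirID with MDM2 and the fusion with an unrelated protein. Include no-template extract to identify endogenous bands.
4. Locate MDM2 and the fusion with antibodies, since AirID–p53 does become biotinylated and could be mistaken for its partner. Keep these stocks if MDM2 is clearly labelled and the controls are near background.

If only the AviTag reaction succeeds, check the fusion's activity on that substrate and its binding to MDM2. If both reactions fail with fresh reagents, remake the enzymes.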